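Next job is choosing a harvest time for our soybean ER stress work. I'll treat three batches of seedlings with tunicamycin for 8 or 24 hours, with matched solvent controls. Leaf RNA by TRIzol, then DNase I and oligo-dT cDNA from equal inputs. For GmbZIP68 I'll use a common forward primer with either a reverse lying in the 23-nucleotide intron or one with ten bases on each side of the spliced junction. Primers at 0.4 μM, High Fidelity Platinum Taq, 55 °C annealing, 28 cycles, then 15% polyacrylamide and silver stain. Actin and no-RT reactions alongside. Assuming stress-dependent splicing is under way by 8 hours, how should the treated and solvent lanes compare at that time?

Silver stain reports any DNA that has accumulated, so the meaning of each band rests on its size and on the reverse primer. The main concern is whether your junction primer could copy unspliced cDNA. Its 3′ ten bases match that template, and similarity between the two splice sites may extend the match by a few bases. Any product would then carry a perfect primer site and run at the spliced size, so the gel would not expose it.

However, a match of ten to thirteen bases melts at very roughly 30–45 °C, well below your annealing temperature, and looping out 23 bases to pair both halves is costly. Hot-start Platinum Taq also limits priming during setup. To erase the treatment difference, mispriming would have to be efficient enough for both samples to approach plateau within 28 cycles. A faint background is much more plausible. If there were no induced splicing, that background would be similar in treated and solvent lanes, unless total GmbZIP68 RNA rose, in which case the intron-primer band would strengthen too.

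Genomic DNA could also supply an intron-containing template, but DNase and your no-RT reactions cover that. Saturation is more relevant to the abundant unspliced transcript and actin, where it could conceal modest differences, so I wouldn't require the unspliced band to fade as evidence of splicing.

At 8 hours, expect a clear junction-primer band in the tunicamycin lanes and a faint or absent one in the solvent lanes. The intron-primer band should appear in both, perhaps weaker after treatment, although continued transcription can maintain it. Actin should be similar and the no-RT lanes blank. That pattern across your three batches would support harvesting at 8 hours, unless the 24-hour signal is clearly better.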